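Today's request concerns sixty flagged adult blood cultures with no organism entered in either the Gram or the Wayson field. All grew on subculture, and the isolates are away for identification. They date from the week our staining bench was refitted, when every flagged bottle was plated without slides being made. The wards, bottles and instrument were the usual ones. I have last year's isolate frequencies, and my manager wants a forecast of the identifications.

Empty stain fields make me wonder whether I should expect extra yeasts. That happens when slides have been examined and found negative twice. Microscopy removes most bacteria from the pool while letting a larger fraction of yeasts through, so yeasts, mostly Candida albicans, can end up as roughly half the remaining isolates. For such a set, I would need each group's miss rate at each stain.

Here, though, nobody made any slides, and every bottle flagged that week was treated alike. How visible an organism is had no bearing on whether it joined these sixty. They are an ordinary week's positive cultures from our ordinary patients, and last year's mix is the right basis.

I'll multiply each group's proportion from last year by sixty and give a binomial range around each expected count. A group that normally supplies a quarter of our isolates should contribute about fifteen. The common bacteria will head the forecast, with yeasts at their customary small share. I'll send that table today, noting that rare groups may not appear at all in a batch this size.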